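You might conclude from an averaged questionnaire that a left rubber hand fools people about as well as a right one, when brushed beside their visible right hand. In fact, their sense of owning it falls. Their sense of touch on both hands seems to stay high, and props up the score.

You might equally call myosin phosphatase constant in a fly follicle cell. Yet this enzyme gathers rhythmically in one patch at the expense of its surroundings, so that gains and losses cancel across the cell. Both summaries bury a component that moves.

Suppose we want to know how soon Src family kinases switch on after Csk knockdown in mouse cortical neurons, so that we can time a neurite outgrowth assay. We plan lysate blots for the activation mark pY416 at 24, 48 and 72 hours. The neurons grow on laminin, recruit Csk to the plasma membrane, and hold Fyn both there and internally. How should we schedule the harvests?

Each time point would be a sum over different locations, and quiet locations flatten a sum. Surface kinase is our ownership rating, and internal kinase is probably our stubborn touch rating. Nothing even has to fall, as it does in the fly. Knockdown can activate the surface pool while lysate pY416 barely moves, so we might date the onset late, or never find it.

A microscopist can draw a smaller box, but we need chemistry, and that sets the timetable. At each harvest, allow 30 minutes for cold surface biotinylation of intact knockdown and scrambled cells, then a glycine quench. Allow an hour on ice in Triton, without SDS, to keep kinases attached to labelled proteins. Clarify, save some input, and allow another hour on streptavidin. Pilot this at 48 hours, then follow pull-down pY416 over input pY416, relative to each day's control.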